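Does a calibration survive a change of surroundings?

An intact, quenched RNA probe is dim in solution but can shine in a gel, probably because electrophoresis modifies its quencher. Correcting bands with the solution value overcounts intact probe and so underestimates how much was cleaved.

A dose of the oxidant diamide that only delays bacteria in broth can prevent all colonies on agar, probably because scattered cells cannot clear it collectively. In both cases, the number describes its original surroundings.

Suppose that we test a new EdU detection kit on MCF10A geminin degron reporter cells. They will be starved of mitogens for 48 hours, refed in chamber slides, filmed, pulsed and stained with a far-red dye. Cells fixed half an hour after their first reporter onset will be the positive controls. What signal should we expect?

Expecting bright nuclei imports a timetable from cycling cells, our equivalent of the solution or broth. Release changes the conditions, although by different means: detectable EdU follows onset by roughly an hour instead of coinciding with it. Expect a median near G1 background, which could condemn a sound kit. The hour is provisional, so determine the offset locally.

1. Film released and cycling wells, using one onset detector.
2. Pulse EdU for 10–15 minutes, fix immediately and stain with a trusted kit.
3. Group cells by time since onset, with over 50 per 20–30 minute bin.
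4. Find where each condition's median stays above G1 background.
5. Choose positive controls from beyond that condition's delay.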